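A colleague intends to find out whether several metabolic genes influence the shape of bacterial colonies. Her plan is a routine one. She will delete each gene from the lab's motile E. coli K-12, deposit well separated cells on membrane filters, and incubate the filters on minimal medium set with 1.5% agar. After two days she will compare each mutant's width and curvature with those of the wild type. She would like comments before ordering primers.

The change I recommend is to make a flagellin deletion, ΔfliC, the parent. It should serve as the control and carry every metabolic deletion.

The plan relies on firm agar to give regular colonies, and firmness does not guarantee that. In at least one motile K-12 strain, colonies founded by single cells on filters over 1.5% agar are plainly asymmetric at 24 hours, while its ΔfliC derivative forms highly symmetric ones. A modest change in curvature could disappear among irregular replicates, and she would wrongly dismiss the gene.

Before making anything, she should grow roughly 20 wild-type colonies with her own membrane and medium and score roundness and size at one and two days. If they are uniformly round and similar in size, the extra deletion is unnecessary. Otherwise she should run a matched ΔfliC strain alongside and adopt it if shape and consistency improve.

Her question concerns metabolism, so giving up motility and one constituent of the matrix is acceptable. I would approve the project with ΔfliC as the intended background and that pilot as its first task.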